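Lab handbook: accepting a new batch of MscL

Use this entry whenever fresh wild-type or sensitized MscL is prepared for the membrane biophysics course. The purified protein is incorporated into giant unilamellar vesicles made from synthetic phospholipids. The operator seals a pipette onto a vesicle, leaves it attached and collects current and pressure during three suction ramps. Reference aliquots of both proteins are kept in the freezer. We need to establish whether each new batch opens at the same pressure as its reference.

The routine three-ramp test is suitable here. Longer series are needed for patches on intact mammalian cells, where the cytoskeleton is thought to bear part of the load at first. Variants can look alike there until repeated suction turns small bursts into full responses. A vesicle built from synthetic lipid has no cytoskeleton, so its first clean response can be scored directly.

1. **Prepare the new and reference proteins side by side.** Use one lipid mixture and protein-to-lipid ratio, because bilayer composition affects the tension at which MscL opens.
2. **Match the pipettes and alternate between samples.** Tension depends on patch curvature as well as suction, so a change in tip size can look like a change in the protein.
3. **Zero the pressure sensor and obtain a stable gigaohm seal.** An offset shifts every reading, and a leaky seal obscures the first opening.
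4. **Apply three ramps at a fixed rate and voltage.** Release once clear openings appear and let the current settle. Further suction only increases the risk of rupture.
5. **Discard sweeps that do not recover to baseline.** Persistent current may mean that the seal or membrane has been damaged.
6. **Record the pressure at the first opening of the first acceptable ramp.** Work from coded files to avoid bias. Use the remaining ramps to flag instability, such as membrane creeping up the glass.
7. **Run protein-free vesicles in the same way.** They should show no comparable steps, which confirms that the signal comes from the protein preparation.
8. **Compare each batch with its reference using one value per vesicle.** Repeated ramps on one patch are not independent. Accept the batch if the confidence interval for the difference lies within the tolerance agreed before recording. Otherwise, repeat the reconstitution before rejecting the protein.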